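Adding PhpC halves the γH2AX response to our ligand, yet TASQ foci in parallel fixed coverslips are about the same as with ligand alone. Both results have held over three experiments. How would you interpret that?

Similar counts don't rule out G4 destabilization, because PhpC may have raised the baseline. You need a PhpC-only control to tell. I'd consider these explanations, in order:

1. PhpC adds foci of its own, hiding a smaller ligand response. This can happen in pre-extracted, fixed cells stained with azMultiTASQ, mainly in the cytoplasm. The cause is unknown, and with other protocols or probes, including N-TASQ, the signal can fall, so measure your own baseline. Compare the rise from vehicle to ligand with that from PhpC alone to the combination. Suppression should shrink both the fold change and the absolute increase, since a higher baseline shrinks ratios anyway.

2. PhpC acts on a subset that TASQ counts don't resolve. Damage probably arises from the few G4s that obstruct replication or transcription, whereas much TASQ signal comes from RNA, including in nucleoli. Foci can also dim without disappearing. Reanalyse for nucleoplasmic intensity, excluding nucleoli, then repeat with RNase A and a DNase control.

3. The TASQ readout has little range with your ligand present. The two may compete for the same G-quartets, or staining may be saturated. Check that ligand alone raises the signal clearly above vehicle and that half the dose gives a measurably smaller rise. If not, an unchanged count tells you little.

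4. PhpC protects indirectly. Fewer cells in S phase, or less transcription, would mean less damage from the same G4s. Give a 30 minute pulse of 10 µM EdU and compare γH2AX within the positive and negative populations. EU labelling does the equivalent check for transcription.

5. PhpC dampens damage signalling generally. Test it against a modest dose of ionising radiation or bleomycin. If that γH2AX response also halves, the effect is unlikely to be G4-specific.

I'd start by reanalysing your existing images, counting nuclear and cytoplasmic foci separately. If you have PhpC-only coverslips, plot the difference between the two rises for each experiment with a confidence interval, since three repeats could miss modest suppression. Otherwise, run vehicle, PhpC, ligand and the combination together. If the rises are similar, add EdU, RNase-treated TASQ coverslips and the unrelated damage control. Add an earlier time point too, because a transient G4 change could be over by fixation.

If that remains ambiguous, use BG4 staining as an independent readout, or G4 CUT&Tag for changes at individual loci. A neutral comet assay would tell you whether there are actually fewer breaks.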